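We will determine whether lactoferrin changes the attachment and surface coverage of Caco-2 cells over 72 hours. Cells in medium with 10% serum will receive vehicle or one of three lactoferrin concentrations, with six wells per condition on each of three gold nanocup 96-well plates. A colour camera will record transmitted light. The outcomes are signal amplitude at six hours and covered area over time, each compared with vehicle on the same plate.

These images arise when cell material enters the thin sensing zone above the gold and changes its refractive index. Intensity thus reflects closeness of contact as well as cell number. Relying on serum over bare gold would weaken both outcomes, and seeding 10,000 cells or fewer would leave sparse signals. We will therefore use 20,000 cells on polyethyleneimine (PEI), a positively charged polymer expected to support stronger attachment and signal than bare gold, poly-L-lysine or collagen IV.

Because findings are not consistent across laboratories, a preliminary plate will compare those four surfaces and titrate PEI from 0 to 1,000 µg/mL. It will also test densities on either side of 20,000, which may not be optimal. We will amend the settings below if needed, taking the lowest PEI concentration that saturates the signal with healthy cells and agreeing replicates.

Assay wells and blanks will receive 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, followed by two sterile water washes to clear toxic free polymer. They will equilibrate in warm medium containing the assigned lactoferrin dose. Only then will we record baselines, as both film and medium contribute to refractive index. That medium will be replaced with 100 µL of matching medium carrying 20,000 cells, and frames will be collected at 15-minute intervals for 72 hours.

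Analysis will use the colour channel with the steepest sucrose response. For each frame, corrected intensity will equal pixel intensity minus mean cell-free background. Covered area will be the fraction of pixels above a threshold fixed from blanks, and amplitude will be mean corrected intensity. Coated blanks must stay flat, and crystal violet will verify the plateau expected around 72 hours.

Whether PEI obscures treatment effects or interacts with charged supplements is unresolved, so each dose will also be run in a few collagen-coated wells. We will not infer tight junction formation from coverage.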